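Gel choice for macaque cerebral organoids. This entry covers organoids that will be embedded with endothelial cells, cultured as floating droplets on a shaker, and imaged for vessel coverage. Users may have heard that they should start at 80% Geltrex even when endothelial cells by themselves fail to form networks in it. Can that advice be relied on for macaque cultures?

Coverage images come from tissue that has endured collection and shaking. Endothelial-only assays omit this and favor soft, fragile gel. Human cerebral organoids develop surface networks at 80%, where the added cells alone barely connect; macaque organoids might too.

1. Embed about ten each at 60% and 80% with equal cell doses, since 60% generally gives human organoids more branching.
2. Include 80% without added cells, to reveal their contribution.
3. Count breakages, because 60% droplets break easily, then stain for CD31.
4. Keep 80% if networks form, unless 60% survives and gives better ones.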